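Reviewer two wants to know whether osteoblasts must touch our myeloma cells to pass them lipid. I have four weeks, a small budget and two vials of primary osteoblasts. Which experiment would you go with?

I'd compare direct co-culture with both a 0.4 µm Transwell and unfiltered conditioned medium, using osteoblasts preloaded with fluorescent fatty acid and reading the myeloma cells by flow cytometry. It needs few primary cells. The medium matters because inserts may hold back large vesicles or released droplets, making contact look necessary when it isn't.

Thaw one vial now and keep the other in reserve. Spend the first ten days or so expanding and piloting, which leaves time for three independent runs. If your original experiments used differentiated osteoblasts, start differentiating as early as possible and stagger the plates.

Seed about 30,000 to 50,000 osteoblasts per well in 24-well plates. Use your paper's label, or load overnight with 1 to 2 µM BODIPY FL C16. Wash three times with 0.5% fatty acid-free BSA, rest for an hour and wash again. Add 100,000 myeloma cells marked with a far-red cytoplasmic dye, either directly or in the insert, keeping medium and total volume identical. Harvest at 6 and 24 hours, or at your original time point.

Collect dye-free medium from matched labeled wells after 24 hours. Spin only at 300 g for five minutes, keep any floating lipid and check that no osteoblasts remain. Give myeloma cells about 500 µL per well, unfiltered and never frozen, for the same times.

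Include unlabeled co-cultures for background and myeloma cells in the final wash for carryover. Also put free probe beneath an insert without osteoblasts, to show that unpackaged label can cross. Harvest with EDTA and gate on live, single, far-red-positive cells, because attached osteoblasts can fake contact-dependent transfer. A few confocal images will confirm that the label is inside.

The most useful extra is to put myeloma cells in an insert above a direct co-culture. Touching and separated cells then share the same medium, which tests whether contact triggers release of a soluble carrier. If inserts are too expensive, keep the conditioned medium, though a negative result alone is less convincing.

Clear uptake across the insert or from medium means contact is unnecessary, though greater uptake in direct co-culture suggests contact or proximity helps. If medium works and inserts don't, a large carrier is plausible but unproven, so check whether 0.4 µm filtration removes the signal. If only touching cells become labeled, write that transfer appears to require contact or close proximity. If both vials came from one donor, say so in your response.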